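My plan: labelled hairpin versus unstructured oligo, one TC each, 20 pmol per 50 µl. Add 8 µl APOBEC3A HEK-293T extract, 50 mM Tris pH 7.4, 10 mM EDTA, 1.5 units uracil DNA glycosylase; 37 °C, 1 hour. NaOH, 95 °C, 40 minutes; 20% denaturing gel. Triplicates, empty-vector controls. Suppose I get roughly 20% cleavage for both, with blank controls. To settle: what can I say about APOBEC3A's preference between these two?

The cleaved band reports three events in sequence: deamination of cytosine, removal of the resulting uracil, and alkaline breakage of the abasic site. It measures APOBEC3A only if the last two steps are nearly complete. Nucleases, endogenous deaminases or damage from hot alkali could also shorten the oligos, but these would appear with empty-vector extract. Without APOBEC3A activity, the test lanes would be as blank as those controls.

The glycosylase could hide a preference, because it removes uracil less efficiently from some tight loops than from flexible single strands. Extra deamination of the hairpin might then go unreported. However, on a common unit definition, 1.5 units releases roughly 90 pmol of uracil per minute from the supplier's substrate, whereas this reaction yields about 4 pmol of product in an hour. That comparison is rough, since the oligos are dilute, but it suggests ample reserve, and the enzyme works in EDTA. The hairpin would have to be an exceptionally poor substrate, and the loss would have to cancel the APOBEC3A preference almost exactly. This is unlikely. Forty minutes in hot NaOH should likewise break essentially all abasic sites in either oligo.

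An endpoint can also hide a difference when both substrates are used up. Here about 80% of each remains, so there is plenty of room for a better substrate to pull ahead. A threefold faster first-order reaction would give roughly 50% cleavage.

The supported conclusion is that APOBEC3A deaminates these two oligos about equally, with no appreciable preference in this extract at 400 nM substrate. This does not exclude a small difference or establish equal binding affinities. Nor does it conflict with the enzyme's preference for certain hairpins, which depends on loop size, sequence and the position of the TC. This particular hairpin simply offers no detectable advantage over its comparator.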